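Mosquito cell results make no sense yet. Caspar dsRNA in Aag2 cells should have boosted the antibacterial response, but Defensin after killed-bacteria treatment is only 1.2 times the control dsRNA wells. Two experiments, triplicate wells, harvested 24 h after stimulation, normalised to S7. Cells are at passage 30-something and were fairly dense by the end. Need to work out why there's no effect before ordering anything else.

My first suspect is poor knockdown, since I haven't yet shown that Caspar is down. I can check that on the existing cDNA, using primers outside the dsRNA region, and compare Defensin with any unstimulated wells. If Caspar is down by less than about 70%, I'll check the dsRNA on a gel, then transfect about 1 µg per well of a 24-well plate and wait three days before stimulating.

Next is the sampling. A strong stimulus for 24 h may bring both groups to the same plateau, and losing Caspar may show best at baseline. If knockdown is good and Defensin is strongly induced, I'll harvest at 0, 6 and 24 h with the usual dose and a tenth of it, adding Cecropin if I have primers.

If the controls barely induce Defensin, the cells or stimulus are the problem. Crowding worries me more than passage number, so I'll seed to reach about 80% confluence at harvest and use fresh heat-killed E. coli, thawing an earlier vial if induction stays weak. The Cts will also tell me whether Defensin is already high without stimulation.

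Should good knockdown and good induction still give no difference, Caspar may just not be limiting in these cells. A second, non-overlapping dsRNA would be the only thing worth ordering before moving on.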